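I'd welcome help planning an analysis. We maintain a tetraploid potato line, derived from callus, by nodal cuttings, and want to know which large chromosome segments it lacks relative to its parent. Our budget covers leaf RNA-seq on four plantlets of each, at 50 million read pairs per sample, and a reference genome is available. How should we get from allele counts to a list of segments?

The delicate choice is how several individuals come to stand for one line. The customary answer is to believe only what all of them show, but a criterion drawn from the ideal positive can exclude a great many real ones. Microbiologists who accept only blue-green Pseudomonas aeruginosa colonies on one selective agar miss most of those in wastewater, because they grow with a brown tinge.

Your ideal positive would be a clean loss in all four plantlets. Losses confined to some plants or some cells would fail, leaving your list incomplete.

Cultured banana plantlets can differ in just these ways, so that a consensus drops even a deletion found in most plants. I can only suspect it in your potatoes, but the following should settle it.

Choose well-covered sites heterozygous in every parental sample, and compare each plantlet with them individually. Avoid pooling, since intact plants replenish the missing allele. Look for runs of genes in which single-copy alleles fall from about one quarter towards zero. Require agreement only for a separate list of point markers. Then check each segment in genomic DNA from dozens of plants, sampling leaves, stems and roots, and confirm copy number by digital PCR.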